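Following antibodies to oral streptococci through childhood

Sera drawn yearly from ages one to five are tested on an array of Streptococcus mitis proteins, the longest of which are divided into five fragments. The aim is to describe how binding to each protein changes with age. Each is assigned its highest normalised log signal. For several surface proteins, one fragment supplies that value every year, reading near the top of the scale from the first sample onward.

A fragment that begins near the ceiling has little room to rise, and its permanent lead can hide changes in the other four. This is not known to be widespread, so test for it. Correlate fragment pairs across years within each child, average over pairs and children, and flag bright proteins that agree no better than unreactive ones. Plot their fragments. If the leader is flat while others change, average all five log signals, leader included, at every age. Should that average still look level, also report the leader and the others separately.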